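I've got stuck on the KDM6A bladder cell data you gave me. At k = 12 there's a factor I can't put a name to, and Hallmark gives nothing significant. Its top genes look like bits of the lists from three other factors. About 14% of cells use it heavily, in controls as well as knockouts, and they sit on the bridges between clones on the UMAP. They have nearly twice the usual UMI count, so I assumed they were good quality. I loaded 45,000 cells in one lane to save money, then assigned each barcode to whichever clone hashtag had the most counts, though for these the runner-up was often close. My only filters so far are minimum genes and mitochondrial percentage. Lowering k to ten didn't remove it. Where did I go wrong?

Those cells are almost certainly doublets, and they got through at the hashtag step. Taking the highest count gives every droplet a single clone, even when it holds two. Doubled UMIs, close runner-up tags and mixed gene lists all fit, and 14% is plausible after loading 45,000 cells. Your filters don't catch doublets, and changing k won't remove them.

To confirm, plot the highest against the second highest hashtag count, colored by usage of that factor. The heavy users should be high for both.

Then go back to the raw hashtag counts and demultiplex with Seurat's HTODemux (CLR normalization, starting at the default 0.99 quantile), or hashedDrops if the tags separate poorly. Hashtags miss doublets within a clone, so also run scDblFinder on the whole lane, supplying the known doublets. Avoid a simple UMI ceiling, which also discards large or cycling cells.

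Keep the singlets, reselect variable genes and rerun at k of about 8 to 14. The factor and bridges should largely disappear. If they linger, tighten the hashtag calls and check for ambient RNA. Redo any knockout comparisons too, since mixed droplets will have diluted the differences.

You should have plenty of cells left without repeating the experiment. Overloading a hashed lane is a reasonable economy, provided you budget for losing the doublets.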